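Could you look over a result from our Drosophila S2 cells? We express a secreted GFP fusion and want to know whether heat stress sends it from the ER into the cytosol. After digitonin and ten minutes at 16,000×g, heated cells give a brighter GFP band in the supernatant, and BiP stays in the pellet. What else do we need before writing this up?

That band is an upper limit on the free GFP extracted. Secretory vesicles can remain suspended at 16,000×g, and BiP misses them because it mostly stays in the ER. Respin fresh supernatants from both conditions at 100,000×g for 30 minutes at 4°C, checking that fly ERGIC-53 or another vesicle marker clears. Then immunodeplete both the slow and fast supernatants with anti-GFP, without detergent, beside an irrelevant antibody. Antibodies suit this test because folded GFP resists trypsin. Count only the protein that stays suspended and can be captured as free.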